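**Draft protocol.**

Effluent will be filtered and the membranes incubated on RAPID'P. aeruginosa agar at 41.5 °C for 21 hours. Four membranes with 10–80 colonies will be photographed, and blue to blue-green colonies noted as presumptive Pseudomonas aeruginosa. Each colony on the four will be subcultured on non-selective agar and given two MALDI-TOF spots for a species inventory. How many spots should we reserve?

**Comments.** The draft defines a positive by one narrow trait. When such a definition controls what gets examined, atypical members go missing. Here the label will often be wrong, because true effluent colonies are mostly brown-tinged, and purely blue or green ones are mostly other species. A selective collection would need to include brown and restreak on the same agar, which eliminates about a quarter of picks while keeping nearly all P. aeruginosa.

In this inventory, however, every colony reaches the instrument. Mislabelling cannot change the workload, which depends only on the total, so proceed as drafted.

1. Reserve 640 spots, covering four membranes of 80 colonies in duplicate, plus the usual calibration spots.
2. Count all colonies after incubation and release the surplus.
3. Subculture and identify each one.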